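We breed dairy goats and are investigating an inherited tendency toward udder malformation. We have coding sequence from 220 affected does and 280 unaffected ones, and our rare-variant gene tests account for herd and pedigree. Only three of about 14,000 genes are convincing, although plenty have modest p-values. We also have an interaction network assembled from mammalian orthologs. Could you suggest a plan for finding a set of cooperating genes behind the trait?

Fix your input list first: take network genes with a false discovery rate (FDR) under 0.5, or the 20 highest-ranked network genes if fewer qualify. You will probably end up with those 20, most of them nonsignificant. To obtain FDR values, arrange all m p-values from low to high and give rank i the minimum of m × p(j)/j from that rank onward.

Next, run HotNet2 with −log p heat on the chosen genes and none elsewhere. It works by winnowing your candidates according to their connections. A conventional 0.05 threshold discards useful candidates and can leave too few to run, whereas 50 or 100 candidates can yield more false genes than real ones. Local FDR inflections give inconsistent cutoffs.

Afterward, report all four δ edge thresholds, highlight stable members and examine their variants before making breeding decisions. Keep strong solitary genes in a separate list.

This guidance derives from simulated human exomes, so check it by repeating every stage with phenotypes permuted within suitable herd and family groups. Expect little benefit if the causal genes are unconnected in your network.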